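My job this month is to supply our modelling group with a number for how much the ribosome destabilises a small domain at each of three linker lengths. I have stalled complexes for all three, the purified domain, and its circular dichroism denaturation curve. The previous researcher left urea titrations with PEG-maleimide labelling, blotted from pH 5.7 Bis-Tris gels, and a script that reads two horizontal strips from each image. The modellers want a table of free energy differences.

Every entry in that table depends on the script capturing the right bands. It assumes that SDS makes each species run level, but peptidyl-tRNA can travel faster after incubation at intermediate urea. If unlabelled material slips below its strip, the labelled fraction rises artificially. I could fit a false transition and hand it over as destabilisation. Band assignment has to come first.

1. I will run each complex through the urea series without PEG-maleimide to find its peptidyl-tRNA in every lane. The evidence for the shift covers one protein system and its mechanism is unsettled, so I must map its size, range and any recovery at high urea.
2. After incubation, I will digest aliquots with RNase A and run them alongside. A level free-chain row will tie any dip to the tRNA, so I will not read it as cleavage or unfolding. Persistent differences will send me looking for incomplete digestion, proteolysis or gel distortion.
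3. I will replace the strips with individually placed boxes. The movement is harmless provided the species remain resolved.
4. I will confirm that the single cysteine is buried when folded and clear of the exit tunnel. For any repeats, I will equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes, and quench with excess DTT.
5. Using exposures in the linear range, I will calculate f = labelled/(labelled + unlabelled).
6. I will fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], where a is the baseline, b the amplitude and C the midpoint. I will stay below about 3 M, because ribosomes dissociate and a surviving band does not prove integrity. That narrow range means fixing the denaturant dependence m at the isolated domain's value, an assumption I must declare.
7. I will check that labelling the isolated domain reproduces its circular dichroism stability, and that a very long linker approaches it.
8. I will report each destabilisation as m(C_isolated − C_complex).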